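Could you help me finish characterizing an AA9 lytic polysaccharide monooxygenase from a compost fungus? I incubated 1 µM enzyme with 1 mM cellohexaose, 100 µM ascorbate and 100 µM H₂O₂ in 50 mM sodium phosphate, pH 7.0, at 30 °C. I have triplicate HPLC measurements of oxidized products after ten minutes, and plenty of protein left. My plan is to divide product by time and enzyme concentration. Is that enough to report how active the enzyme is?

That division would blend speed with survival and credit the enzyme with a number that may belong partly to your buffer. In some LPMOs, phosphate slows copper reduction about tenfold and hastens inactivation during peroxide-driven turnover. The initial rate can still look normal, because one reduction supports around twenty cleavages. You need to measure initial rate, lifetime and reduction separately.

1. Prepare MOPS as your reference, alongside phosphate and Bis-Tris, all at pH 7.0 and 30 °C.

2. For a quick screen, titrate 0–500 mM phosphate into MOPS containing 2 µM enzyme, 1 mM 2,6-dimethoxyphenol and 50 µM H₂O₂. Read initial slopes at 469 nm. Inhibition here does not prove that sugar cleavage is slower.

3. Record complete cellohexaose progress curves in each buffer at your present ascorbate and peroxide concentrations. This matters most. Use rapid quenching or a peroxide electrode, and dilute the enzyme until you resolve the initial slope, perhaps to 50 nM.

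4. If a curve levels off with peroxide left, add fresh enzyme. Renewed consumption indicates that the first dose was inactivated.

5. Vary ascorbate from 25 to 800 µM, then vary cellohexaose separately. A buffer gap that widens as either falls suggests limiting reduction, although this pattern is inferred for phosphate from the behavior of cyanide. Be wary of high-ascorbate yields, since copper released from damaged enzyme can generate extra peroxide.

6. If you can, follow reduction by anaerobic stopped-flow fluorescence. The slope of the observed rate constant against ascorbate concentration is k_red. Reduction is unlikely to limit when k_red × [ascorbate] greatly exceeds v/n, where v is turnover per enzyme and n is cleavages per reduction.

Report initial rate and total turnover separately, naming the buffer. Few enzymes have been examined, and some barely respond, so do not apply a correction factor to your existing values.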